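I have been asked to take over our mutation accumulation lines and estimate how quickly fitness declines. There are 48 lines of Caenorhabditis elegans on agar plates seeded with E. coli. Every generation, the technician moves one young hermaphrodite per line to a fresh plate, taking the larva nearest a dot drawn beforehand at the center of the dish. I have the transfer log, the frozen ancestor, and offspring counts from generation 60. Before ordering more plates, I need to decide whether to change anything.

I should keep the transfers as they are and calculate the decline per generation in the ordinary way.

The dot at the center gave me a moment's pause. When bacteria are passed from colony to colony, many generations of growth separate the bottlenecks, and mutants can prosper in different regions. A toothpick that always touches the middle then favors slower-growing, more stress-tolerant cells than one that touches the rim. For such lines I would suspend the entire colony and propagate from the mixture.

Here, however, one worm founds each generation. The animal moves whole, and there is no colony of competing lineages from which to take a regional sample. The dot simply keeps the technician from choosing by appearance, and the bacteria are only food. Resuspension would accomplish nothing.

I will thaw the ancestor, let it recover, and assay it alongside the lines. For each line, I will divide its offspring count by the ancestral mean, subtract that ratio from one, and divide by its logged generations. Then I will report the average, with a confidence interval across lines.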